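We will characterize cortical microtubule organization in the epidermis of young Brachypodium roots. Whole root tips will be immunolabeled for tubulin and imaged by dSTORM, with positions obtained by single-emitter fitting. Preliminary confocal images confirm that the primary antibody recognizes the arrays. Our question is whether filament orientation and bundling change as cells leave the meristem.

The secondary concentration will be chosen before any biological analysis, because it can determine whether filaments reconstruct at all. Walls force illumination deeper than TIRF, adding out-of-focus fluorescence, and heavily labeled bundles produce coincident blinks. We will therefore work far below the typical 1-10 µg/mL.

1. Fixed roots will undergo light wall digestion and 20 minutes in 1 mg/mL sodium borohydride. We will avoid freeze shattering, which can fragment the network.

2. All roots will receive 1 µg/mL primary. Alexa Fluor 647 F(ab')2 will follow at 0.02, 0.04, 0.1 or 0.4 µg/mL for three hours at 37°C, before washing and postfixation.

3. We will acquire 20,000-30,000 frames at about 20 Hz, just below the critical angle, with blinks lasting two to three frames. Beads will provide drift correction.

4. Precision will be calculated as σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²), where s is the point spread function's standard deviation, a is pixel size, N is photons per event and b is background noise in photons per pixel. The last term will be retained because it can dominate in tissue.

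5. We will adopt the concentration giving the lowest σ with continuous filaments, provisionally 0.04-0.1 µg/mL. Haze or overlap will prompt further dilution. Sparse blinks along interrupted filaments will prompt a higher concentration and inspection for damage.

6. About 30 isolated, point-like clusters will be aligned, and their full width at half maximum compared with 2.35σ. The two should agree, ideally near 40 nm. Single microtubules should be 50-60 nm wide, and neighbors about 70 nm apart should be distinguishable.

7. Only then will orientation and bundling be compared between zones.

Support for these concentrations is limited to outer Arabidopsis root cells, and findings elsewhere are inconsistent. Anyone following this plan should repeat the titration and validation for each new tissue or conjugate.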